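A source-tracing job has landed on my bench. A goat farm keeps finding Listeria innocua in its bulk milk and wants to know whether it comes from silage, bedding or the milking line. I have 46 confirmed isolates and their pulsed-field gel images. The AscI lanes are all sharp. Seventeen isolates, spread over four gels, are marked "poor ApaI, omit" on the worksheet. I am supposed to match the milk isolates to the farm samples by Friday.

Those seventeen cut well with AscI, and their ApaI failures span several gels. That makes me suspect a property of the strains. Entire L. innocua clones can behave this way, so omitting them could delete both the milk strain and its source.

I'll cluster all 46 on AscI, using Dice, UPGMA and 1.5% tolerance, and see whether the failures gather in particular types. Each gets one fresh plug and one repeat beside a known ApaI-cutting control, since the XbaI size standard says nothing about ApaI activity. If the control fails, I fix the run. If it works and the new plug again cuts only with AscI, I write "ApaI non-typeable" into the pulsotype and keep the isolate in the matching.

Two isolates failing alike need not be the same strain, so I'll mark those links as based on one enzyme and request genome sequencing of representative milk and source isolates. I have little to go on about how common this is on farms. My own table of failures by type and gel will have to tell me.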